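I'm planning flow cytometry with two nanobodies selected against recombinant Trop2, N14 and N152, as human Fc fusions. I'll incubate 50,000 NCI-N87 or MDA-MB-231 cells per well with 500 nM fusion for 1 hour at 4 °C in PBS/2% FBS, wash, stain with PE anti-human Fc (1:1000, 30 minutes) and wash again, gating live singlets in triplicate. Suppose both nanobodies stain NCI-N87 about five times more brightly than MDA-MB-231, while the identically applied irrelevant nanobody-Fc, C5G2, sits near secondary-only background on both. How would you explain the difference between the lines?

Let's start with what the cytometer sees, which is PE on each live cell. That reports human Fc retained after washing, plus secondary sticking and autofluorescence. The secondary-only samples cover those last two, and the live singlet gate removes sticky dead cells and clumps.

Now suppose Trop2 played no part. At 500 nM, roughly 40 µg/mL, a fusion could adhere weakly to membranes, and NCI-N87 might simply be the stickier line. But if the Fc, the shared format or the concentration were responsible, we would see C5G2 light up too. To explain a fivefold difference, that sticking would have to supply most of the NCI-N87 signal, yet C5G2 sits near background on both lines.

We could still imagine stickiness peculiar to a nanobody's own binding loops, which C5G2 cannot exclude. However, we would need two different clones, both selected on Trop2, to share an unrelated preference for the same line by about the same factor. That is much less likely than both binding their target, especially as NCI-N87 is known to express Trop2 strongly.

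So we'd explain the result as specific binding, with more accessible surface Trop2 per cell on NCI-N87 than on MDA-MB-231. The lower line need not be negative, and any shift above C5G2 would fit modest expression. Fivefold is an approximate guide to the abundance ratio, since we haven't established saturation of either staining step. A Trop2 knockout would provide formal proof of specificity, but the planned comparison supports this reading as it stands.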